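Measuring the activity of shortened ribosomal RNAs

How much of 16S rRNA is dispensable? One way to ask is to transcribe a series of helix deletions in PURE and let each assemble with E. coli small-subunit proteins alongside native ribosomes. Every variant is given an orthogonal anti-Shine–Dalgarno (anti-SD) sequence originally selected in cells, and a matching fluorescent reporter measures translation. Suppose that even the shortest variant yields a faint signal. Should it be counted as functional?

A faint signal does not establish function. Selection in cells does not ensure that wild-type ribosomes ignore a reporter in PURE. Laboratories obtain different results, ranging from no detectable leak to around 10% of ordinary expression, enough to make a dead variant look active.

Before screening, supply native subunits at the screening concentration and measure the orthogonal reporter (O), a normal-SD reporter (N) and a blank lacking 30S (B), each in triplicate. Then calculate:

Fractional leak = (O − B)/(N − B)

When O exceeds background, one remedy is to complement both the standard strong SD and the engineered anti-SD. This brings leak close to background for reconstituted E. coli subunits translating sfGFP in PUREfrex 2.0. Its advantage against native subunits is unsettled, so the replacement undergoes the same test. Include bS1, initially at 0.5 µM, because this pair's output depends strongly on it.

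When O matches B and full-length matched subunits give signal, keep that pair. Count a deletion as functional when it reproducibly exceeds the native-only reading.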